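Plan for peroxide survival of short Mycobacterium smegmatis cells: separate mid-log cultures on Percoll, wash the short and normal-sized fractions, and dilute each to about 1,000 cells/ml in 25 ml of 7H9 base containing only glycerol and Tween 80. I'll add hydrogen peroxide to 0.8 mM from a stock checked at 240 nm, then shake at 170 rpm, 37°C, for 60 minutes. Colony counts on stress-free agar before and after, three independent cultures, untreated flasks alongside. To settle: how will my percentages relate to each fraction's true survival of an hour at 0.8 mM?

Hydrogen peroxide enters cells readily, and killing depends on its concentration and the time of exposure. A single addition gives a steady dose only if little is removed, either by the cells' catalase and peroxidases or by the medium. If one fraction cleared its flask faster, it could look more tolerant simply because it received less, so the likely loss is worth estimating.

Each flask holds 20 µmol of peroxide and about 25,000 cells, or roughly 5 × 10^14 molecules per cell. Even at a generous ten million molecules destroyed per cell per second, the cells would remove only about 0.01% in an hour. Clearance matters in dense suspensions, around 10^7 to 10^8 cells/ml, but at 1,000 cells/ml even a tenfold difference in catalase between fractions would leave the dose effectively identical.

The medium has no ADC or OADC supplement, so it contains no added catalase, and it has no pyruvate to scavenge peroxide. Washing and dilution remove enzyme carried over from the cultures. The iron and copper in 7H9 may decompose a little peroxide, but that loss should be modest over an hour and is the same for both fractions. The absorbance check establishes the starting dose.

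My percentages should therefore be good estimates of each fraction's true survival of an hour at 0.8 mM, within counting and culture-to-culture error. I will calculate survival as 100 times the CFU/ml at 60 minutes divided by the CFU/ml before addition, with the untreated flasks showing any growth or handling loss. Plating 100 µl gives about 100 starting colonies, with roughly 10% counting error per plate, which replicate plates will reduce. A consistent difference across the three cultures can be read as a real difference in peroxide tolerance between the fractions.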